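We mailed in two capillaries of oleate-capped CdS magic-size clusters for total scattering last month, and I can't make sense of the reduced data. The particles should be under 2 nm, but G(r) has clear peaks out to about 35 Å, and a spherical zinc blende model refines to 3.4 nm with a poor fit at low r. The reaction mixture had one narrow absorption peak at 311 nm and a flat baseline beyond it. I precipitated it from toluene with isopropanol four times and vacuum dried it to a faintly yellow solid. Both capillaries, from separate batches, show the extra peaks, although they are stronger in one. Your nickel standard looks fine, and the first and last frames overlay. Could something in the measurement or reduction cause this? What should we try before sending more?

Most likely some oleate-capped clusters became ordinary quantum dots during workup. Clusters absorbing at 311 nm should be white, so yellow suggests larger CdS, and a mixture would explain the poor fit. Your stable frames and the good nickel argue against beam damage or reduction errors.

Redissolve some powder and compare its absorption with the crude mixture's. A tail toward 400 to 450 nm, or yellow insolubles, supports dots. If neither appears, check our pattern for sharp peaks from crystalline cadmium oleate.

Next time, make the cadmium precursor with phenylacetic acid, retuning the synthesis, since phenylacetate-capped clusters can survive purification better. This may not hold in every lab, so test an aliquot. With either ligand, precipitate only twice with minimal ethyl acetate or acetone, dry briefly without heat, and check absorption after each step. Ship and measure cool, since warmth can switch even powders to the 322 nm isomer. If drying causes the change, send a concentrated solution with a solvent blank. Meanwhile, try fitting a cluster plus a larger CdS phase.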